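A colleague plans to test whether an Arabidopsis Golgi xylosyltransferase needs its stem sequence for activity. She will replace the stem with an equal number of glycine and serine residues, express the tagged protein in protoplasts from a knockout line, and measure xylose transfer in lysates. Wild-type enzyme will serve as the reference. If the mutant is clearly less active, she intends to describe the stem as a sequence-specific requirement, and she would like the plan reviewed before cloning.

The assay suits the question, but a single replacement cannot support the conclusion she has in mind. A weak mutant could reflect either the sequence she removed or the linker she put in.

Overexpressed human FUT8 is the known example. A glycine-serine linker with its stem's residue count cuts activity per amount of enzyme roughly in half. One about half as long leaves activity intact, and a minimal one all but eliminates it. Whether a plant xylosyltransferase behaves this way is an open question, so she should check, treating half length as a place to begin.

1. She should make two replacements, the planned one and another with about half the residues, keeping the anchor, catalytic domain and tag identical. This added construct is the change that matters most. A minimal connector would be a poor substitute, because it too can fail when the sequence is dispensable.
2. She should express both in the knockout protoplasts, alongside wild type and empty vector, in three independent transfections.
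3. She should measure lysate activity, subtract the background and divide by the amount of enzyme, with clipped species included. Cellular glycan profiles should not replace this assay, since in FUT8 they barely reveal the matched linker's deficit.
4. If the equal-length linker approaches wild type, she can keep it. If it does not and the shorter one is clearly better, she should adopt the shorter one. Linker choice then accounts for at least some of the loss, by a mechanism this comparison does not identify.
5. If neither approaches wild type, she should try other lengths, a different spacer or partial deletions before describing the sequence as essential.

Her claim should concern activity alone, because an active replacement may still be unstable or mislocalized. She should proceed with both lengths, and if either reproducibly reaches wild type, report that activity in this system does not need the native stem sequence.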